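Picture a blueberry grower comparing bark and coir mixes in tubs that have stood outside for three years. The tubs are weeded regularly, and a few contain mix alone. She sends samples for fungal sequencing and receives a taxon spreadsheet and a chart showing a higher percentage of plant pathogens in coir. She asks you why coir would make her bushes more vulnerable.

A fungus is labelled a plant pathogen because its genus typically attacks some plant, and mosses are plants. Her chart could therefore be showing you one fungus living on the green carpet under the bushes.

But she weeded, you say. Pulling seedlings leaves that carpet intact. And if the fungus is missing from the tubs without bushes? Those also differ in shade, moisture and inhabitants, so you still haven't found its host.

Open the spreadsheet. For each taxon, subtract its mean percentage in bark from that in coir, and divide by the gap for all pathogens together. Read up on what the biggest contributors infect. Now run the comparison again, leaving out the dominant taxon and specialists on other plants, and show her both answers.

If the gap goes when a moss specialist goes, you have no clear evidence against coir. If known blueberry pathogens drive it, take it seriously. Evidence for the moss explanation is thin and comes from grass pots, so check it by sequencing her moss and blueberry tissues separately.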